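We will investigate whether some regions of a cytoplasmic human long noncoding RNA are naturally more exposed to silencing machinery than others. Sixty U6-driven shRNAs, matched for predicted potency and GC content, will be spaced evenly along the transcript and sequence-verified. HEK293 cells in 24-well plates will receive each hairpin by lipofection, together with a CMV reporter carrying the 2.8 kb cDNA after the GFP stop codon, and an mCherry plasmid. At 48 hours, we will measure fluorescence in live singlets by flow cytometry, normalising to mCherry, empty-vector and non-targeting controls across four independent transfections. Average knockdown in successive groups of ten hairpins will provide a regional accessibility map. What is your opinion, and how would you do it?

I am tracing which molecule the hairpins meet and which one produces the signal. Uneven lipofection should be handled by mCherry, and general hairpin burden by the non-targeting control. Predicted potency is imperfect, but averaging ten hairpins should soften individual differences in processing and loading. Cleavage anywhere in the insert should separate GFP from its poly(A) tail, so sites along the whole length can register. GFP stability may compress knockdown, although delivering hairpin and reporter together limits that.

The reporter itself does more than make the RNA visible. Attaching GFP turns a noncoding transcript into the long 3′ untranslated region of an abundant, translated mRNA. Ribosomes should leave at the stop codon, so I do not expect them to unwind the whole insert. However, an untranslated stretch of 2.8 kb can accumulate UPF1 and invite nonsense-mediated decay, and the chimera may fold, localise and bind proteins differently from the native RNA. Expressing it from cDNA removes any protein deposition that depends on splicing, while CMV-driven abundance could outstrip the partners that normally shield particular regions.

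Position matters too, since silencing within an untranslated region can vary with distance from the stop codon and poly(A) tail. Each group of ten hairpins spans roughly 470 bases, so such a gradient could look just like regional accessibility. Averaging would preserve this bias, and none of the normalising controls would reveal it. Some local hairpin structures may survive in the fusion, but fluorescence cannot tell me which features are native.

I am fairly confident that this plan risks mapping the reporter's accessibility instead of the natural RNA's. I would make one change: run the same hairpins against the endogenous transcript in cells that express it, omitting the reporter, sorting for mCherry and measuring knockdown by RT-qPCR with the same few spaced amplicons throughout. I would build the regional map from those measurements.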